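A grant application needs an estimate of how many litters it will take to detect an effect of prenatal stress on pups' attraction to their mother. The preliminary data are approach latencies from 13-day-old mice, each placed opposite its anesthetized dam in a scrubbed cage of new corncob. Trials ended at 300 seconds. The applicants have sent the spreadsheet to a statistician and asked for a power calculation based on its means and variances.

The new corncob matters most here, because on wholly clean bedding most pups this age may freeze, even with their mother nearby.

Let F be time spent frozen and A the remaining time needed to reach her. The spreadsheet holds Y = min(F + A, 300). The application concerns A, but when F is large, Y sits at 300 whatever A is. A real effect can vanish, while a difference in fear can pass for one in attraction. Required sample size scales with variance divided by the squared group difference, and freezing distorts both.

Useful inputs therefore require a small F. Since unfamiliarity probably causes the freezing, make the floor familiar. Blend 30 cc of the litter's own soiled bedding with 100 cc of clean corncob, spread it evenly, and replace it after cleaning between pups. This ratio is not known to be the best, so verify that most untreated pups move and arrive.

Then collect new preliminary latencies and calculate power from those, allowing for censoring and for clustering within litters.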